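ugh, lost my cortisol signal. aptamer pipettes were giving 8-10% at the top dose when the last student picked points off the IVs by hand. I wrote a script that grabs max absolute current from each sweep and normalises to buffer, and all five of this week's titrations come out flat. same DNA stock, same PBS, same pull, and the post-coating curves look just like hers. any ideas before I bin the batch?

Don't bin them, because my bet is the script. On a rectifying pipette, maximum absolute current always picks the high conductance branch, usually the negative end for DNA-coated tips. Aptamer switching changes the layer's charge density and probably its ion permeability. These effects tend to cancel on that branch and add on the low conductance one, which is likely where she picked her points.

The quickest test is to run one of her good raw titrations through your script. If her 8 to 10% disappears, it's the analysis. Her spreadsheet should reveal which voltage she used. Failing that, overlay your buffer and top dose sweeps and plot percentage change against voltage, ignoring the region near zero.

Then have the script average signed current in a narrow window around one fixed voltage on the responsive branch, normally near +0.5 V, using the same sweep direction, and normalise to that pipette's buffer value there. Averaging the last three settled sweeps also avoids the spikes and charging transients that a maximum picks up. You may recover all five titrations from the files you already have.

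If her data survive the script and yours are flat at every voltage, make fresh cortisol stock, checking that it dissolves fully in ethanol or DMSO before dilution. Try one top dose against a solvent-matched blank, using her incubation time. Only if that fails would I coat a new batch with fresh coupling reagents.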